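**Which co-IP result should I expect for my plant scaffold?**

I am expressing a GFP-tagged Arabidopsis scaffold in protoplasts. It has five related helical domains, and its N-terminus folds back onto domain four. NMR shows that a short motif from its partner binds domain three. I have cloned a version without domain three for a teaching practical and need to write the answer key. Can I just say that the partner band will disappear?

**Best answer**

The band could well get stronger. Below saturation, each site contributes roughly its accessible fraction divided by its dissociation constant. Your wild-type may keep most sites hidden, and removing domain three could uncover more binding than it takes away.

Check whether domain three adjoins the fold-back contact in three dimensions. If so, and the scaffold is mostly closed with other plausible sites, I would predict an increase, even for a destabilising point mutant. A unique site should give a loss, and an already open scaffold should give equal or weaker binding. There is little evidence behind this prediction, so try it before the class does.

Run both constructs and GFP alone at least three times, dividing partner signal by captured scaffold. Avoid fold changes if wild-type is near background. Should the deletion still bind, test the domains separately. Binding by other domains indicates extra sites and leaves your NMR assignment standing.

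For a band that should disappear, delete the partner's motif. Before telling students that the scaffold opens, test an independent activating mutation with and without the domain deletion.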